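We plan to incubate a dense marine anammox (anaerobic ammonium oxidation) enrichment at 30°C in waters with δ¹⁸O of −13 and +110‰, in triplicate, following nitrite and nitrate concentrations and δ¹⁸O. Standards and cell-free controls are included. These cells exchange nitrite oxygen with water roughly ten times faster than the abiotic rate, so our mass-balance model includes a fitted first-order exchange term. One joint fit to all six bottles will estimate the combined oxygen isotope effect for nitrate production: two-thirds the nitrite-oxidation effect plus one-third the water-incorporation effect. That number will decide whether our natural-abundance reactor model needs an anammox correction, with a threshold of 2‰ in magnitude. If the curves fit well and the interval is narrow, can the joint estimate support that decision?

The estimate requires that the combined effect be identifiable, that exchange be accounted for, and that the nitrite being oxidized have the isotopic composition the model assigns to it.

The two component effects cannot be separated, but only their weighted sum is needed. Standards and cell-free controls address analytical and abiotic artefacts, and the nitrite time courses constrain exchange in the medium.

The last requirement is less secure. Cell-catalysed exchange may occur inside the cells, where nitrite is also oxidized. That nitrite could be closer to equilibrium with water than the sampled nitrite is. A first-order term fitted to the bulk pool would miss this, and nitrate would carry more water-derived oxygen than the model allows.

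If an extra fraction x equilibrates before oxidation, the apparent effect shifts by about two-thirds of x times the gap between equilibrium and bulk nitrite δ¹⁸O. For illustration, take bulk nitrite at +5‰ and an equilibrium offset of 13‰. The gaps are then −5‰ in the light water and +118‰ in the heavy water. With x = 0.1, the shifts are about −0.3‰ and +8‰, so an equally weighted joint estimate moves by nearly 4‰. The gaps shrink as bulk exchange proceeds, but even half that bias reaches the decision threshold.

A good overall fit does not exclude this. Residuals of a few per mil can look small on curves spanning many tens, especially if pre-existing nitrate dilutes them or other parameters absorb them. A narrow interval measures precision only within the assumed model.

The existing bottles provide the test, because a true isotope effect must be the same in both waters, whereas unmodelled exchange makes the apparent effect depend on the water.

The joint estimate alone therefore cannot support the decision. Fit the combined effect separately for each water, and pool only if the two agree well within 2‰. If they differ, fit the extra water contribution explicitly, and decide on the correction only if the resulting natural-abundance interval lies clearly inside or outside ±2‰.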